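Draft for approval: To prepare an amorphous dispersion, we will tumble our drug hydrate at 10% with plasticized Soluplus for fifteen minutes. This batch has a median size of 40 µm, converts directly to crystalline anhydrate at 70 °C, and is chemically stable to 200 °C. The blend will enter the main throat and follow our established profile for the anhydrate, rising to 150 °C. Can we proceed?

Comments: The drug will dehydrate before its carrier is fully fluid, a sequence that can squander an easily dissolved intermediate. Carbamazepine dihydrate probably loses its brief disorder this way, which is the reason for feeding it separately into cooled melt just ahead of a kneading block.

There must be an intermediate to lose, however. Your batch passes from one crystal lattice straight into another, so later feeding would have no disorder to catch. The polymer must dissolve crystalline anhydrate either way, and your profile is already meant for that.

1. Weigh the hydrate, allowing as usual for its water, and tumble it with the carrier.
2. Feed the single blend at the throat and run up to 150 °C.
3. Inspect the strand as you normally would.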